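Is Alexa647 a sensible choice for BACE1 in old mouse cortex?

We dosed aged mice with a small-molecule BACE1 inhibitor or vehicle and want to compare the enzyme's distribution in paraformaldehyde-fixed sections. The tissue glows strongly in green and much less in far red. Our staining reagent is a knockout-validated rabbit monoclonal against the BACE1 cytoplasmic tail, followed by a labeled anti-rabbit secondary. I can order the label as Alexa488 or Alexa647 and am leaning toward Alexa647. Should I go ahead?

Yes, use Alexa647.

Dye choice threatens binding when the dye is attached to a small inhibitor that serves as the stain. The two are then similar in size, so the dye acts as part of the ligand, and Alexa647 can weaken the probe enough for it to fail in fixed tissue. Your dye is on a secondary antibody, a protein over a hundred times its mass, and an unlabeled primary recognizes BACE1. The inhibitor is only your treatment. You can therefore choose the color by background in the usual way.

1. Block and permeabilize the sections under the conditions validated for your primary, including antigen retrieval if it calls for that.

2. Incubate with the primary at its established dilution, typically overnight at 4 °C. Process treated and vehicle sections together so that batch differences do not look like drug effects.

3. Wash, then apply a cross-adsorbed Alexa647 anti-rabbit secondary at the supplier's recommended dilution for one to two hours at room temperature, protected from light. Wash again and mount in a compatible antifade medium.

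4. Prepare a section without primary to check for secondary sticking, and an unstained section to measure autofluorescence. Lipofuscin in old brain emits broadly, so some granules may remain visible in the far red. Add knockout tissue if you have it.

5. Excite near 640 nm, set the exposure so that the brightest specimen does not saturate, and keep those settings for every section.

6. Compare matched cortical regions with the group labels hidden, subtract background consistently, and treat each mouse as one replicate.

The images will show where BACE1 protein is, whether or not the drug occupies its active site, which suits your question about distribution.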